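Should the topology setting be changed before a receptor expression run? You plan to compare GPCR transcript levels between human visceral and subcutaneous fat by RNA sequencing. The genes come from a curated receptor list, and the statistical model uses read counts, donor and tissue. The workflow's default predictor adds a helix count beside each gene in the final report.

Predictors with strong general scores can miscount helices in many human GPCRs, with results that depend on the lab. When those counts matter, use curated topology or a consensus guided by experimental evidence, or first test several tools on known receptors in your workflow.

Your genes come from a curated list, and helix counts never enter the model, so a miscount cannot alter an expression result. Keep the default setting, normalize the reads, fit the paired comparison and report fold changes with adjusted p-values.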